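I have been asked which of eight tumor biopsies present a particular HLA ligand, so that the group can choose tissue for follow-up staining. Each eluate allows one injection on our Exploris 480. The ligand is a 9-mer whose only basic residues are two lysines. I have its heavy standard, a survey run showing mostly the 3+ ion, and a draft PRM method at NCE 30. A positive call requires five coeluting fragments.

My negative calls will mean little if the collision energy wipes out the fifth fragment, so I must settle that before spending any eluate.

Three charges exceed this peptide's Arg, Lys and His count of two. The extra proton should make cleavage easy. I therefore expect an optimum near 15 or 16, roughly half the draft value, while the 2+ might prefer ten units more. That spacing is poorly established, so I will measure both.

I am tempted to hedge at 23 to get five fragments. But all five can be plentiful in the mid-teens, even with precursor remaining, and harder collisions can break them further.

I will infuse the standard and acquire five scans at every even NCE from 4 to 42, in random order. After dropping precursor-derived ions and fragments under three residues, I will average the scans and maximize the fifth-ranked absolute intensity, checking for a decline on each side. Then I will verify the dominant charge by LC-MS, record the reference spectrum and run the biopsies at that energy.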